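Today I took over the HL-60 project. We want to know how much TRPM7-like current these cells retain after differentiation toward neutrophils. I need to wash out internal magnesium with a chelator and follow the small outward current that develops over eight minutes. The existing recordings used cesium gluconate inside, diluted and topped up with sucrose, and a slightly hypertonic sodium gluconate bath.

Above all, I need an anion channel blocker in the bath from the start, and I will try 100 µM NPPB. In primary neutrophils, the very dialysis I depend on activates LRRC8A current, even as cells shrink. Gluconate is roughly a sixth as permeant as chloride, so our solutions could leave a slowly rising outward current that I would mistake for TRPM7.

That sucrose must go too, since low ionic strength can enlarge the contaminant severalfold. I will restore salt until I = ½Σcz², summed over each ion's concentration and charge, is near 150 mM.

Perforated patch cannot deliver my chelator, but it may let me test NPPB on any basal cation current. If NPPB affects my target, I will evaluate 10–20 µM DCPIB.

I cannot assume HL-60 cells behave like primary ones. At eight minutes, with and without blocker, I will swap bath gluconate for chloride, keeping free divalents equal and correcting junction potentials. A larger outward current will tell me that anion conductance remains.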